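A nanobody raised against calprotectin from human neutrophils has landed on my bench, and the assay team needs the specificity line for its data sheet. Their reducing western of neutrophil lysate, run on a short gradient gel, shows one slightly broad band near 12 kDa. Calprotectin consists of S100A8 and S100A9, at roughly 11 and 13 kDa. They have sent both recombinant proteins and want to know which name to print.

I may have to print both names. These proteins are natural partners, and this gel may leave them overlapping. If they reassemble after transfer, a complex-specific nanobody could give that band while ignoring either recombinant protein. Two blank lanes would then tempt me to blame a missing modification.

The precedent is a single nanobody against the H2A–H2B dimer, so for calprotectin this is only a possibility to test.

My first blot gets lysate, S100A8, S100A9 and, crucially, an equimolar mixture, with buffer lanes between them. I'll try about 0.5 µg per subunit, unchanged in the mixture, on their same short gel with their transfer settings. A duplicate strip gets detection reagents only.

If either subunit reacts alone, it suffices. If only the mixture does, I'll overlay each blotted subunit with the other, using buffer for comparison, then wash and probe. An ELISA of subunits against assembled calprotectin follows, with an unrelated nanobody and subunit antibodies as controls. Agreement would justify writing "requires both subunits," although the contact site would remain unknown.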